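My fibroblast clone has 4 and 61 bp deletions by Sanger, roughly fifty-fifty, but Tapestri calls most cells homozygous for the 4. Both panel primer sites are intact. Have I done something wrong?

Probably not. My best bet is that the assay is losing the 61 bp allele. Deletions over roughly 40 bp can be undercounted even with intact primer sites, possibly because the shortened product is recovered poorly or its reads get soft-clipped or filtered. Below the usual 20% allele cutoff, the cell looks homozygous. Ordinary allele dropout wouldn't affect most cells in one direction.

Search the raw FASTQs for about 20 bases spanning the deletion junction from your Sanger result, in both orientations. If those reads are plentiful, realign to a reference containing both deletion alleles and count reads per cell barcode. Check adapter trimming too, since the shorter product may read through into adapter.

If they're scarce, the short product may have been lost during bead cleanup, or may amplify poorly, especially if it's under roughly 170 bp. Run a bulk PCR with the panel primers. Two similar bands point to loss in the droplets or cleanup, so test a longer amplicon whose reads still cover the cut, while one band means you should move the primers. Meanwhile, I'd trust the Sanger genotype.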